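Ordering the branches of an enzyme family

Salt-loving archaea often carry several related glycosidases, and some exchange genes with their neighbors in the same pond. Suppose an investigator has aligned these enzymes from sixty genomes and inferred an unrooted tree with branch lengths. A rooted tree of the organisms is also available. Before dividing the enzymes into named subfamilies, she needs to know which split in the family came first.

When rooting by parsimonious reconciliation, set loss, duplication and transfer costs to 1, 2 and 5. Although common events seem to deserve low prices, a transfer cost of 3 or 2 gives poorer roots even where transfer is frequent.

Tuning has limits, however. Tree errors mislead reconciliation, and heavy transfer drives its roots toward the tips. With an unreliable topology, or more than about one transfer per twenty leaves, use minimal ancestor deviation instead. This method chooses the root that places the ancestors of leaf pairs proportionally closest to halfway between them.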